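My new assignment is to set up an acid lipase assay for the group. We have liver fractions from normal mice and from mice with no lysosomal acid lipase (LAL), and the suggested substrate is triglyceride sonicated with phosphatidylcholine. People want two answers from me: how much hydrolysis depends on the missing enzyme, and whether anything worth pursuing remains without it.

Those two questions call for separate substrates. Phosphatidylcholine by itself suits the second, because LAL performs poorly on it while the other acid lipases keep working. If I used it for the first, I might see no loss at all and wrongly call LAL dispensable.

To see LAL, I have to put negative charge on the droplets. I'll keep triolein at 300 µM and phospholipid at 45 µM in both mixtures, but replace a quarter of the phosphatidylcholine, mole for mole, with phosphatidylinositol in one. Each fraction will go into both at pH 4.5, with protein and detergent matched.

Totals won't tell me which enzyme did the work, so I also need tubes with vehicle and with 20 µM Lalistat 2. The inhibited portion on the charged mixture answers the first question. The resistant rate on the plain mixture, in absolute units, addresses the second.

I shouldn't promise equal totals on the plain mixture, since support for that is slim. A small initial run will show how our livers behave.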